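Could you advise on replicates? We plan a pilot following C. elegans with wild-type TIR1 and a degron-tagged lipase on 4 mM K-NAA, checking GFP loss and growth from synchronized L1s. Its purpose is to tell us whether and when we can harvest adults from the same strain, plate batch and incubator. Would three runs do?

Mixed ages would ordinarily blur the timing, but you are starting with synchronized larvae.

You are judging growth under only one of two alternative treatments. That becomes misleading when normal growth is taken to show that a protein is unnecessary, because the alternative may give another outcome. For unknown reasons, worms that mature on K-NAA can arrest on IAA.

Yours might too, but that could not move your harvest date. You are asking what happens on the very plates you will use, so K-NAA alone answers the question.

Three independent runs are a reasonable start. Follow about 100 animals in each, look every few hours as they approach adulthood, and schedule the harvest from the spread between runs.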